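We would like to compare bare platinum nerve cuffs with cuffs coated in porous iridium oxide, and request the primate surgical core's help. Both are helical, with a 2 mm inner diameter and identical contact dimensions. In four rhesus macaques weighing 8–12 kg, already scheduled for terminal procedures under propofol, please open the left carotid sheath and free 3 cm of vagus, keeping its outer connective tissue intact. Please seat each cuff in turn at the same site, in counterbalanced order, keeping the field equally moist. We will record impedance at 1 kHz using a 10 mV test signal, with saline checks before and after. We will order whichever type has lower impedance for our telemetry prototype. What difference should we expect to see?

At 1 kHz, the measured impedance combines the electrode interface with the resistance of tissue and fluid, and the coating mainly changes the first. Taking an illustrative contact of 2 square millimetres, platinum at 20 to 50 microfarads per square centimetre gives 0.4 to 1 microfarad, or about 160 to 400 ohms of reactance. Porous iridium oxide should cut that tenfold or more. The intact connective tissue and surrounding fluid add perhaps 500 to 1,000 ohms to both. Could that hide the benefit? Combining 700 ohms of resistance with 400 of reactance gives about 810, against roughly 700 with the coating. Platinum's interface also has a resistive part, which widens the gap. The advantage is diluted, but the prototype will face tissue resistance too.

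Fit could matter, since fluid between contact and nerve offers an easier current path. A macaque vagus is broadly in the size range of a 2 mm helix, though, and both cuffs have the same geometry at the same site. Imperfect seating should add scatter without favouring either material. Drying or swelling between placements could create a trend, but controlled moisture and counterbalancing address that, while the saline checks would reveal coating damage.

I also wonder whether the measurement disturbs what it measures. Ten millivolts across about a kilohm drives ten microamps, or a few nanocoulombs per half cycle. That is too little to alter either surface appreciably, and unlikely to excite a sheathed vagus enough to matter. Four animals would be few for comparing individuals, but each supplies its own paired comparison, and the purchase needs only a ranking.

I expect iridium oxide to read lower, probably by about 10 to 50 percent for millimetre-scale contacts, with a larger gap for smaller contacts and a larger proportional gap in saline. I am fairly confident of the direction and less sure of the size without the contact area. The comparison suits the purchasing decision, so go ahead as planned.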